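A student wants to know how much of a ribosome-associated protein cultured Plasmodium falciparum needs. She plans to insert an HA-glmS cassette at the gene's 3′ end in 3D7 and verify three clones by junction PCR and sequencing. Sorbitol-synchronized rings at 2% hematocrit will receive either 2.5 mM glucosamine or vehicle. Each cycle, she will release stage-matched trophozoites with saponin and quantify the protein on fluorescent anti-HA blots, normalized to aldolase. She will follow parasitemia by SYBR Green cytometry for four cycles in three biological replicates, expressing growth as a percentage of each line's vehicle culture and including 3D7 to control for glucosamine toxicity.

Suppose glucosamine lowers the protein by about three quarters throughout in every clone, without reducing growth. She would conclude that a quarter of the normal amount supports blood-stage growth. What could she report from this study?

The anti-HA blot detects only tagged protein, so the measured reduction compares an engineered clone given glucosamine with the same clone given vehicle. Parental 3D7 produces no specific band, however much native protein it contains. Calling the remainder a quarter of normal therefore assumes that tagging left abundance unchanged.

Several other concerns are reasonably covered. Stage matching limits differences caused by parasite age, and saponin removes most red cell cytosol. A general fall in translation could lower aldolase too, but this is unlikely to be large when growth is unaffected. SYBR Green can stain dead parasites, yet these could not sustain expansion over four cycles. The parental control addresses glucosamine toxicity, and repeated blots exclude a substantial rebound in trophozoites.

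The baseline assumption remains untested. Inserting HA-glmS alters the protein's C terminus and displaces or replaces the native 3′ untranslated region, potentially changing transcript stability, translation or protein turnover. The ribozyme may also cleave somewhat in response to endogenous glucosamine-6-phosphate. Untreated clones could thus start above or below the parental level. As a rough illustration, if insertion doubled expression, the knockdown would leave half the normal amount, whereas if it halved expression, only an eighth would remain. Both cases could give exactly the proposed results. Sequencing cannot distinguish them, and all three clones would share any effect of the cassette.

She could report with good confidence that lowering the tagged protein to about a quarter of its level in untreated tagged trophozoites caused no detectable growth defect over four cycles in culture. Describing that as a quarter of normal risks a numerical error of unknown size and direction. To make that claim, she needs one addition: compare stage-matched parental 3D7 with treated and untreated clones using a measurement independent of the tag, such as targeted mass spectrometry of a shared peptide. The resulting fraction would be an amount sufficient for growth, and the minimum required could be lower.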